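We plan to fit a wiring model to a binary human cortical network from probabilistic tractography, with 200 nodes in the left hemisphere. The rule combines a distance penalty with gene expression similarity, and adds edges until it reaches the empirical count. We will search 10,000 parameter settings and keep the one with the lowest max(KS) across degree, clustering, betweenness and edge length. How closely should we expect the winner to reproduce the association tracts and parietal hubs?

A density mismatch would be the usual concern, but stopping at the empirical edge count takes care of that. I would look harder at choosing a winner by pooled statistics when you care about particular connections. A pooled score responds to whatever shifts its distributions most, so parts that barely shift them can be wrong at little cost, however important they are.

In human connectomes, the score is especially sensitive to short edges, through clustering, probably because they close many triangles. Your association tracts are long edges. Expect the winner to recover half or more of the short edges but under a tenth of the long ones, with a nodal degree correlation below about 0.2. You could end up crediting gene expression with explaining hubs that the model has put elsewhere.

Moving short edges to others of similar length worsens max(KS) more than moving long ones, even though moving long ones does more to displace hubs. A good score therefore mainly reflects short-range structure, and you need to measure long-range accuracy separately. Report recovery, meaning shared edges divided by empirical edges, below 30 mm, from 30 to 90 mm and above 90 mm, along with the fraction of generated edges that are false in each band. Add the degree rank correlation, and benchmark against pairs of real people at your parcellation and density. Call the model convincing only if it reaches their range on both measures, roughly 0.1 for max(KS) and 0.7 for degree correlation.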